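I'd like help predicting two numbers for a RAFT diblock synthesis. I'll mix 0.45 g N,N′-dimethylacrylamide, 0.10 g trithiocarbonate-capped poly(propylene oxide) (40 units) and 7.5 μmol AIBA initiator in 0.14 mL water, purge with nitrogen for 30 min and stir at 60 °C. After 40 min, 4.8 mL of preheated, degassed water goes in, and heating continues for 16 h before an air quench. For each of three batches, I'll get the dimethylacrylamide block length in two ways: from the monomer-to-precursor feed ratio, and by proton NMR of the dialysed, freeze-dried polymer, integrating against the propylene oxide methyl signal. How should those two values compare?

Your feed contains about 4.5 mmol of dimethylacrylamide. The precursor should weigh roughly 2,600 g/mol with its end groups, so 0.10 g is about 38 μmol, giving a target near 120 units and about five chains per initiator molecule. NMR gives the average number of dimethylacrylamide units per poly(propylene oxide) block in the recovered material, so it should match if conversion is high and purification retains both components.

The main thing to consider is whether the eightfold dilution leaves monomer unreacted, since dialysis would remove it and lower the NMR value. You would need around 10% left over to see a convincing gap. After dilution you still have about 10% solids and over 1 mM initiator. AIBA has a half-life of roughly six hours at 60 °C, so most survives the first 40 minutes and it supplies radicals throughout the remaining 16 hours. Dimethylacrylamide propagates very quickly in water, and your added water is hot and degassed, so stalling is unlikely.

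Losing unextended precursor during dialysis would push the NMR value upward. However, trithiocarbonates control acrylamides well, and the concentrated first stage lets the precursor start growing before it meets enough hot water to make it insoluble. With a well-capped precursor, this should be a small effect.

The integration could also read low if the propylene oxide blocks aggregate and the wrong signals are attenuated or overlapped, or more likely high if their methyl signal is lost in micelle cores. A good solvent for both blocks, such as CD3OD or CDCl3, avoids that. Use the methyl signal near 1.1 ppm as 120 protons and allow for the neighbouring backbone signals.

I would expect the two values to agree in all three batches, at about 120 units, within a rough integration and weighing uncertainty of 5 to 10%.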